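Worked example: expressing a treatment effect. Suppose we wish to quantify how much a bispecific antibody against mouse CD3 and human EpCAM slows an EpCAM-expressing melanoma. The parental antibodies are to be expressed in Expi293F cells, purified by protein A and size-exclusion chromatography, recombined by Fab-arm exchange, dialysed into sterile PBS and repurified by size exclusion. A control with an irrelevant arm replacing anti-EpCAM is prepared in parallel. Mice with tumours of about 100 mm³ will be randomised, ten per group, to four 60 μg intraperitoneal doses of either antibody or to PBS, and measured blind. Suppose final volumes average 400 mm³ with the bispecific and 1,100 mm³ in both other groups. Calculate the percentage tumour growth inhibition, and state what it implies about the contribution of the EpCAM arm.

The antibody starts in mammalian cells, which make no endotoxin, although columns, buffers and handling could introduce some. Purification removes much of it, but any remainder would be injected and could stimulate immunity. To explain the result, it would have to remove 700 mm³ of growth while being confined to the EpCAM preparation. The control passes through the same steps and matches PBS, making this unlikely.

Fab-arm exchange can also leave parental antibody. Dialysis removes the reductant and size exclusion removes aggregates, but bivalent anti-CD3 is the same size as the product and would remain. It should be a minor fraction, however, and the control shares both that source and the CD3 arm without showing any benefit.

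From the 100 mm³ baseline, treated tumours grew by 300 mm³ and controls by 1,000 mm³. Tumour growth inhibition is therefore 100 × (1 − 300/1,000) = 70% against either control. Using final volumes alone gives 64%, so the formula should be stated. The irrelevant-arm antibody gives 0%, implying that the EpCAM arm is required for the effect at this dose. This is consistent with T-cell redirection, although it does not show that EpCAM binding alone would be sufficient.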